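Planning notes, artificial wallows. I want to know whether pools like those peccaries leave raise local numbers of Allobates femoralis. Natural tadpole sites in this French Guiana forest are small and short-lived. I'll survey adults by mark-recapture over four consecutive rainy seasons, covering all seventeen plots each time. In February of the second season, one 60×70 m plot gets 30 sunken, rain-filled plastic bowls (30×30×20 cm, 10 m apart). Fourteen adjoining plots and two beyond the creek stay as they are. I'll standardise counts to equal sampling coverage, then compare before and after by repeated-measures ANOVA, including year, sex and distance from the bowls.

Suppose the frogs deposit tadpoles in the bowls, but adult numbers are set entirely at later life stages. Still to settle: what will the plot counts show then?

The bowl plot should show no lasting gain in adults relative to the other plots, even with tadpoles in the bowls. If numbers are set later, by juvenile survival or territory space for instance, extra metamorphs won't become extra adults. Counts should also show no gradient with distance from the bowls developing in seasons three and four, when those recruits would mature.

Could a wet year mimic a bowl effect on my single treated plot? Rainfall may well shift the counts, but the sixteen untreated plots get the same weather and are surveyed in the same seasons. That would appear as a shared year effect, with the bowl plot rising and falling roughly alongside the rest.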